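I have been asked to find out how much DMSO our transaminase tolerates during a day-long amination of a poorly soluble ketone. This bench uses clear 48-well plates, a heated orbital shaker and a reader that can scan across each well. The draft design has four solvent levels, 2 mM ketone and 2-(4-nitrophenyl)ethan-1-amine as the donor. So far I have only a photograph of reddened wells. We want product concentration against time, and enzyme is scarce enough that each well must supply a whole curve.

What will the reader actually see? The deaminated donor reacts with unused donor to make a red solid. Shaken upright, that gives an opaque suspension in any size of well, and I could not say how large the error is or which way it runs. I need to shake the plate upside down so the solid collects on an adhesive seal as a transparent layer, then read through that layer.

I will start from the 96-well recipe: 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL enzyme in 50 mM HEPES, pH 7.5, in quadruplicate. That recipe uses 200 µL, so I will scale the volume with film area. My wells are wider and contain solvent, so I must first check that the liquid reaches the adhesive and nothing leaks.

Then I will seal tightly with optically clear adhesive PCR film, read a baseline, and incubate film side down at 37 °C and 600 rpm. At each time point I will turn the plate upright, average nine positions per well at 440 nm, and invert it again. The same film stays on throughout. It holds the accumulated signal, so replacing it would make every later value too low.

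Blanks and 0.1–1.0 mM pyruvate standards get identical handling at each DMSO level. They need about 24 hours to finish, and I will confirm depletion by HPLC. From their fitted line, product in mM is (blank-corrected absorbance − intercept) / slope. Percent conversion is 100 × product / 2.

I cannot assume that the usual 1.0 mM ceiling carries over to this plate, so I will check linearity. If yields exceed the range, I will use less liquid per film area and recalibrate. Finally, I will compare whole curves, since solvent might shorten the enzyme's life, and assay the amine directly at the chosen level, since color reports only donor consumption.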